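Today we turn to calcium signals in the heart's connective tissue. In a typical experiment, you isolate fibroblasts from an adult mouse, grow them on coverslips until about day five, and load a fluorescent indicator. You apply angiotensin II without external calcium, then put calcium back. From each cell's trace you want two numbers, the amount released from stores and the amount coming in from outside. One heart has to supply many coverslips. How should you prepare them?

Confine the cells to a tiny drop while they attach. After a day of pre-plating in a flask, resuspend them and put 10,000 cells, in 10 µL, on dry glass. Keep the drop within 6 mm, leave it humidified for one to two hours, and only then add 1–2 mL of medium.

Why crowd cells you intend to measure individually? Isolated ones are certainly easier to outline. But by day five they resemble myofibroblasts, with α-smooth muscle actin, weaker release, and sometimes no detectable entry. What counts is attached cells divided by wetted area, πd²/4. The same cells give about 500 per square millimeter in a 5 mm spot and about 60 in a 15 mm spot. You want more than about 300.

Swap serum for 0.01% albumin at least a day before recording. Then stay away from the thin rim and draw small regions inside the touching cells. The evidence behind 300 is slim, so check actin staining and control responses yourselves, and try several densities if entry is missing.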